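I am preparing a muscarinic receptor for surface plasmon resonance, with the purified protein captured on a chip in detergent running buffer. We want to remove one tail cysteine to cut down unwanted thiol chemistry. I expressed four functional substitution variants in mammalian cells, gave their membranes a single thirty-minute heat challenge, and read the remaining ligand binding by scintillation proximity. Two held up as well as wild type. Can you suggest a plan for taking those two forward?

Take all four forward. A variant missing its palmitate can pass a membrane challenge and fail in detergent, while a membrane loser can purify almost as stable as wild type. The evidence is narrow, so test this directly.

Purify each variant and wild type into your running buffer, matching ligand and cholesteryl hemisuccinate. Heat until wild type decays measurably, then rank by specific binding after heating divided by binding before. Trust that order. Map palmitate by tandem mass spectrometry of unreduced, unalkylated digests, seeking 238.23 Da added to cysteine, and preserve that residue.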